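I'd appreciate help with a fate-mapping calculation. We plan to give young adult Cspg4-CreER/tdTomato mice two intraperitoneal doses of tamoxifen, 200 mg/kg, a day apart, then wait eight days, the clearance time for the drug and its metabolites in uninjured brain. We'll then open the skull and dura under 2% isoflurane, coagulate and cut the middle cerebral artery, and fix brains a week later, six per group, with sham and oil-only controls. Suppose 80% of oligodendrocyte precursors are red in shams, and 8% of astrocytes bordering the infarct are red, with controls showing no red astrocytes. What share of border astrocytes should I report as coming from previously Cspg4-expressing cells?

The calculation depends on labelling having ended before the stroke, because injury can switch on Cspg4 in cells that did not previously express it. One concern is that opening the blood-brain barrier might admit residual tamoxifen and invalidate a clearance time from uninjured mice. However, tamoxifen and its active metabolites are lipophilic and already cross the intact barrier readily, so there should be no substantial excluded pool waiting to enter. The whole eight-day washout also takes place before surgery, while the brain is still uninjured. Late recombination is therefore unlikely to explain 8% of border astrocytes. The negative oil-only controls, provided they also receive a stroke, exclude appreciable drug-independent recombination after injury.

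The other issue is incomplete labelling. If only 80% of the source cells carry the reporter, and labelled and unlabelled cells behave alike, red astrocytes represent only 80% of their astrocytic descendants. The corrected share is 0.08 / 0.80 = 0.10. Pericytes and other mural cells also express Cspg4 and may recombine at a different efficiency, but they are an unlikely source of astrocytes, so the precursor figure is the reasonable denominator. Even an efficiency of 70% or 90% would only move the estimate to about 11% or 9%.

The share to report is about 10% of border astrocytes derived from previously Cspg4-expressing cells, stated alongside the directly observed 8% and the 80% labelling efficiency used to correct it. Oligodendrocyte precursors are the likeliest source, and the estimate applies to the infarct border one week after occlusion.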